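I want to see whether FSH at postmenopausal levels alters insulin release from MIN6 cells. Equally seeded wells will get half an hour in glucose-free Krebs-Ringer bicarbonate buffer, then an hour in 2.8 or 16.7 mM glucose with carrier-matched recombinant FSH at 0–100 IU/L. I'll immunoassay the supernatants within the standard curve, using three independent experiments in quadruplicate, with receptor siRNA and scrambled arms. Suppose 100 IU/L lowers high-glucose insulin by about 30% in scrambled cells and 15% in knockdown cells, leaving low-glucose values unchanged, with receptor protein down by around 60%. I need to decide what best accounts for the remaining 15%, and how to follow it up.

Your knockdown leaves about 40% of the receptor, so start with what that should do. If the response scales roughly with receptor abundance, 40% of a 30% inhibition is 12%, very close to your 15%. Signalling needn't be linear, and any receptor reserve would leave more of the response intact.

Could something else differ between the wells? Knockdown might change cell number or insulin content, but that cancels if you express each FSH response against its own siRNA arm's carrier control, since an hour of FSH will scarcely change cell number. It would fail to cancel if knockdown badly blunted glucose responsiveness, which your zero-FSH wells will show. Direct assay interference is also unlikely, because carrier is matched, low-glucose values are unchanged, and the same FSH dose has different effects in the two arms.

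Residual FSH receptor best accounts for the remaining 15%, and you have no reason yet to invoke a second pathway. Follow up with an Fshr knockout, or much deeper knockdown using an independent sequence, and repeat the dose response with a re-expression rescue. I would expect inhibition to shrink towards zero and return with rescue. Only inhibition that persists after verified receptor loss would justify pursuing a receptor-independent mechanism.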